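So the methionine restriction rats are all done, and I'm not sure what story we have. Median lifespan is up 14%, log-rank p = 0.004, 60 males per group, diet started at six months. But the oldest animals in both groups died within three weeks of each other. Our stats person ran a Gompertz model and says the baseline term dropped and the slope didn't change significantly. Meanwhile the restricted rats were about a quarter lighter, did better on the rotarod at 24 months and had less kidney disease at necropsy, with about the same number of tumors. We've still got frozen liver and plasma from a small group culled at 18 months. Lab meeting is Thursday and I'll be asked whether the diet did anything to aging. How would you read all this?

I'd say the diet extended median lifespan and improved some aspects of late-life health, but you haven't shown that it slowed aging.

- The Gompertz fit can't settle it either way. Sixty per group could easily miss a slope change, and baseline and slope compensate for each other, so the split can shift between cohorts. Lead with the survival curves and hazard ratio, show both terms with confidence intervals, and say the split needs replication.
- The oldest rats say little. Compare the proportions alive at the pooled 90th percentile (Wang-Allison test).
- Lighter rats do better on the rotarod, so adjust for weight.
- Kidney protection could explain much of the gain, since nephropathy commonly kills male rats and responds to diet. Similar tumor counts at older ages could mean delayed onset.

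Before Thursday, tabulate lesions by age and likely cause of death. Then use the plasma for cystatin C, FGF21 and IGF-1, and save the liver for a methylation clock.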